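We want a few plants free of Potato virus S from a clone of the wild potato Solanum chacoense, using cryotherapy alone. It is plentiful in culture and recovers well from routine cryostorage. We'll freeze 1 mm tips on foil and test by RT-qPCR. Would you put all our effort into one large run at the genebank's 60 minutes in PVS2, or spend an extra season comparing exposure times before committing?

The usual concern with a wild species is whether it tolerates freezing at all, and its recovery from storage answers that.

I am more interested in your reuse of a preservation setting for a removal job. Such settings are selected for keeping cells alive, with no regard to what those cells contain, so they probably save some that you need to eliminate. In your tips, those would be infected cells adjoining the meristem. If they routinely survive, enlarging the run will only enlarge your collection of infected plants.

Compare times, then, but take the series much further than seems sensible. In cultivated potato, virus S is cleared from some plants once exposure is long enough to drive regrowth down to about 3–5%. Underexposure lowers regrowth without that benefit, and neither moderate overexposure nor PVS2 without freezing does the job. The evidence is narrow even there, so for your species this is a lead that needs testing.

Freeze tips after 60, 120, 135 and 150 minutes at 22°C, adjusting the range if necessary to find where only a few percent form organized shoots. Put several hundred tips through that exposure, and keep the 60-minute regenerants to show whether the sacrifice was needed. Assay both sets after three months, and call a plant clean only if it is still negative after three more in the greenhouse.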